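Dye-labelled lipid goes missing when lipid vesicles are fused inside oil-bathed droplets. Some lipids are lost more readily than others, possibly into the oil, so the product departs from its recipe, even though the vesicles themselves form well.

A crab's hormone-storing organ holds one molting hormone in small, easily torn regions. Dissection can lose most of it while an evenly spread control peptide barely changes. In both cases, apparently successful recovery hides a selective loss.

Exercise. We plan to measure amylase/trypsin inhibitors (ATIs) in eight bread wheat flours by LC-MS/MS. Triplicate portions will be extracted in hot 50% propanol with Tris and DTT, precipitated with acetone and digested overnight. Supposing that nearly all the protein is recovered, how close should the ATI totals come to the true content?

Solution. Material is discarded twice, and success is judged by something other than the target. A minor component can go missing without denting the bulk. Gluten reassures us as the crab's control peptide does, while ATIs, a few percent of the protein, may shift like the lipids and read low.

Mild bicarbonate can actually yield more ATI, especially the inhibitors 0.19, 0.53 and WASI. Poorer dissolution in propanol is only one possible reason, and laboratories disagree, so check. Extract 50 mg flour twice with 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8, for 30 minutes at room temperature. Pool, vacuum-dry and digest, then compare each ATI between workflows in replicate.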